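How can an overlap beat chance and still mislead? I have been reading about caveolae, membrane pits that often adjoin clathrin-coated pits. Protein on a clathrin rim can look caveolar, and randomized controls miss the error because they erase the adjacency. Whenever structures habitually occur together, the neighbour needs identifying before the signal can be assigned.

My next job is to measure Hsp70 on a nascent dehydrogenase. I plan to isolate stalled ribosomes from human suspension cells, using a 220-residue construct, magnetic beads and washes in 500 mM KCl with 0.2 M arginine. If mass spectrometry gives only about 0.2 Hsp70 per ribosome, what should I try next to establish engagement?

My chain also has a constant companion that the measurement cannot separate from it. The ribosome is my clathrin pit, and an empty-bead control would omit it, much as randomization loses the neighbour. I could beat that control and still credit the chain with Hsp70 it never held.

I mustn't assume that 0.2 is the remnant of a larger chain-bound pool. The wash can take off the 40S, probably making exposed eL24 a new Hsp70 substrate, though the evidence is narrow.

I will check for missing small-subunit proteins, then compare shorter and longer constructs. My nearest equivalent to labelling the neighbour is crosslinking, with 1 mM DSBU in arginine-free buffer, searched against all ribosomal proteins as well as the chain. Provided the chain gives links, constant Hsp70 with only ribosomal contacts goes down as probable background.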